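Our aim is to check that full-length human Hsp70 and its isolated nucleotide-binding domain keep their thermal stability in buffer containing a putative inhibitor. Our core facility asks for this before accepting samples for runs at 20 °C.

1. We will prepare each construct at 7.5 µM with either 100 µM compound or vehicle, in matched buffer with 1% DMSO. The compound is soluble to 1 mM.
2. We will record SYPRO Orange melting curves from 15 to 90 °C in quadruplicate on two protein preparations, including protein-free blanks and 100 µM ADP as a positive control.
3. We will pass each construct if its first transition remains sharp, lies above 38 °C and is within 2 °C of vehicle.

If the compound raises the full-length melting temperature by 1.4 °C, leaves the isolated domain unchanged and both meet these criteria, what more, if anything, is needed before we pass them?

The facility wants to know whether these proteins stay stably folded in the compound for runs at 20 °C. Both have a sharp first transition above 38 °C, more than 18 degrees above the working temperature, and the only change is a rise of 1.4 °C, inside the limit set beforehand.

I first ask whether that reassuring result could be an artefact. Compound precipitation is unlikely at a tenth of its solubility limit, and DMSO cannot explain a difference when both arms contain 1%. Fluorescence from the compound, or from its interaction with SYPRO Orange, should appear in the protein-free blanks. Quadruplicates on two preparations make a stray well or an unusual batch an unlikely explanation, while ADP tests whether the assay can register a shift. Full-length Hsp70 can unfold in several steps, so a stable domain might distract from a weakened one, but judging the first transition addresses that. Starting at 15 °C also means the curves cover the run temperature itself.

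The tempting detail is that the full-length protein shifts while the isolated domain does not. That could reflect binding to the substrate-binding domain, an effect on contacts between domains or a small nonspecific effect. These curves cannot distinguish those possibilities, and I would not take them as showing inhibition or locating a binding site. But the outline makes neither claim, and none of those explanations suggests that either construct would unfold at 20 °C. The two constructs need not respond alike, since each is compared with its own vehicle control.

I also consider whether 1.4 °C is uncomfortably close to the 2 °C limit. With this replication I would expect the uncertainty to be a few tenths of a degree, and even a slightly larger true shift would be towards greater stability. I see no plausible way for that to become the problem the facility is screening for.

I am confident that the outline answers the question it was designed for. Nothing more is needed, and I would pass both constructs.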